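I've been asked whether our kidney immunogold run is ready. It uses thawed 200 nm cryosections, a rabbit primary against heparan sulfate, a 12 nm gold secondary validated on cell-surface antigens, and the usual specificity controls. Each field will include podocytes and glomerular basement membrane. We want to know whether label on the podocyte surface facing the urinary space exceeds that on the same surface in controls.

Some of this antigen is buried in compact material, and large probes tend to undercount whatever they have trouble approaching. A gold secondary can leave basement membrane nearly bare despite clear fluorescence, probably for that reason. If I were mapping the matrix, I'd use primary, unconjugated bridge, and gold against the bridge's species.

That undercount may well happen on these sections. To mislead me, though, it would have to enter my comparison. I'm scoring an exposed surface against the same surface in controls, with no matrix count as a reference or denominator. Whether the basement membrane collects many particles or none, my answer is unchanged.

The run is ready, and I'll use the primary and gold secondary as written.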